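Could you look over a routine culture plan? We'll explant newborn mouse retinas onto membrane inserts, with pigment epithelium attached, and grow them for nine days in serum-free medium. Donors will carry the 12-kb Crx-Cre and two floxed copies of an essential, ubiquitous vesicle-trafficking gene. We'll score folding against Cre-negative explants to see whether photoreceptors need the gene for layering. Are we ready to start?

Your interpretation hangs on one identity marker belonging to one kind of cell. Lineages often share markers, and the overlooked cells then have their properties assigned to the expected ones. People counting ovarian granulosa cells in sex-reversing mouse gonads face this, because another supporting population passes the same staining test and inflates the total.

Your overlooked population is the pigment epithelium. The 12-kb transgene recombines there too, so each knockout explant would sit against a mutant supporting sheet. Folds arising from that sheet would exaggerate the gene's role in photoreceptors.

I can only suspect this for your gene in culture. In living mice, though, deleting both cytosolic HSP90 paralogs with your driver causes whorls and systemic disease, whereas the 219-kb BAC-Crx-Cre leaves layering and growth intact and still prevents outer segments from forming. The epithelium is probably behind the whorls, but that is unproven.

Please switch your donors to the BAC line before starting. Cross it to a tdTomato reporter and section explants on the first and last days of culture. Photoreceptors should be labelled and epithelium unlabelled. Confirm protein loss by staining, and then score the folds.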